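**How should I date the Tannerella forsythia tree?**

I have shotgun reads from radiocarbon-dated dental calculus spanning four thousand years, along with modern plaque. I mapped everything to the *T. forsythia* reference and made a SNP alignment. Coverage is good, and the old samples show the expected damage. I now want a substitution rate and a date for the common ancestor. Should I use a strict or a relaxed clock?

**Best answer:** Neither clock will help until you know that the alignment holds one species. Old calculus often carries *Candidatus* Tannerella abscondita, whose reads map to *T. forsythia* with convincing depth and damage. A clock would treat differences between these sister species as substitutions within one, so your root could represent their split. Because the sister lacks prtH and forsylisin, you might even date a gain of virulence that never happened.

1. Assemble and bin each sample separately, keeping genomes at least 50% complete with under 10% contamination.
2. Add isolates and ancient and modern assembled genomes from across *Tannerella*.
3. Cluster at 95% average nucleotide identity with dRep, and confirm that the clusters form clades in marker gene trees.
4. Map competitively against one representative per cluster. Flag mixtures, and regard samples that did not assemble as provisionally assigned.
5. Rebuild a separate SNP alignment for each species, rechecking any sample with excess SNPs.

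Then test the *T. forsythia* alignment for temporal signal, and compare clock models if it has any.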